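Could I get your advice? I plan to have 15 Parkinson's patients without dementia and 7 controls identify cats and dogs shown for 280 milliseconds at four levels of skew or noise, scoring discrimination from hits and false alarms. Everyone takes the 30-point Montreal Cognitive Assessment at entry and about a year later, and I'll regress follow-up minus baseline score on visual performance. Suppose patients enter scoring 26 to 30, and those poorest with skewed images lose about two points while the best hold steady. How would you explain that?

Recognising a skewed animal in 280 milliseconds leaves little time to look around, so it depends on recovering shape quickly, which draws on occipital, temporal and parietal cortex. Those posterior regions are often affected in Parkinson's patients who go on to decline cognitively. A demanding visual task could expose that weakness while a screening score is still normal.

I do wonder about the change score, since it contains the baseline. Someone who scores high by luck tends to fall on retesting, and someone at 30 cannot rise. To create your pattern that way, though, the poor perceivers would have to start higher than the good ones, and by a lot, since two points is half your entry range. I'd expect them to start level or slightly lower. Regression to the mean and the ceiling would then be neutral or make the best perceivers look worse, yet those are the patients holding steady. So starting scores are an unlikely explanation.

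Two points in one person could be retest variation, and 15 patients will give only a rough slope, but a graded relationship across the group fits the biology. I'd explain it as poor skew discrimination marking early posterior cortical dysfunction, which progresses over the year into decline broad enough for the Montreal assessment to detect.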